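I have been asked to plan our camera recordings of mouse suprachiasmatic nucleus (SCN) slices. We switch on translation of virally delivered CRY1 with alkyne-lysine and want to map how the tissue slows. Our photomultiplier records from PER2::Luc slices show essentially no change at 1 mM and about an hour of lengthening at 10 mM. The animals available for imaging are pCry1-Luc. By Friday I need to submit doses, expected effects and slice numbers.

The natural first draft would drop 1 mM and predict an hour at 10 mM. Before writing that, I should ask whether either reporter alters CRY1 or a protein it binds. PER2::Luc does, since it attaches luciferase to CRY1's partner. The imaging mice have native PER2, and I should expect their SCN to respond more strongly, even if untreated periods match. Wider error bars around the old prediction would leave it centred too low.

So I will add 0.7–1 h to each induced response. That puts 10 mM near two hours and 1 mM a little under one. Simply doubling everything would miss the low dose, because twice nothing is nothing.

I will keep 1 mM and power for a discounted effect of 0.6 h. With the low and high doses each tested against vehicle, 80% power takes about 19 × (SD/effect)² + 1 slices per group. An SD of 0.5 h gives 15. Rhythms should also fade faster at 10 mM, sometimes beyond fitting, so that group gets about a quarter more, making 19. I will include 5 mM as a descriptive middle dose and log every exclusion.

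These figures rest on thin evidence. Altered PER2–CRY1 binding is an untested explanation, and the gain under a camera may fall short of double. A pilot with both lines and one virus batch will let me revise the effect and SD.

Finally, I want the slowing to last several cycles, reverse on washout and appear in calcium rhythms from the same slices. A constant lag in light production would only move the peaks, without changing their spacing.

Friday's proposal will list vehicle, 1, 5 and 10 mM, with a real response expected at the lowest dose.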